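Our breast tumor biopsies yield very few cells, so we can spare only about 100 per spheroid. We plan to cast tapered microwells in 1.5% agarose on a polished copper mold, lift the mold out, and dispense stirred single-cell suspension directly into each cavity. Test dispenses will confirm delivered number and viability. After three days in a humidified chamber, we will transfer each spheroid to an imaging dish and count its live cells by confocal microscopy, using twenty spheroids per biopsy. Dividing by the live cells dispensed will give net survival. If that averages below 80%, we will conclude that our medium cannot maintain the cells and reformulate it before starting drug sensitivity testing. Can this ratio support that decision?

The ratio can condemn the medium only if missing cells have died and the medium is responsible. With 100 cells dispensed, losing just over 20 by any route triggers reformulation.

Test dispenses establish the starting number and viability, and twenty spheroids reduce a roughly 10% counting variation to about 2% in the mean. Humidification limits evaporation. Neither measure removes systematic losses after dispensing.

The cells first land on agarose that was cast hot against copper. Copper and its surface oxide can release ions into the gel, where they remain after the mold is lifted. Dissolving just one nanometer from a square centimeter releases about 14 nanomoles, or 70 µM in 0.2 mL of gel. Dilution and binding by the medium would lower the exposure, but toxicity over three days remains a credible risk that viability at dispensing would not detect.

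Next, the cells must join the spheroid. Biopsy suspensions contain leukocytes and poorly cohesive tumor cells that can remain alive without aggregating. These stay behind at transfer, while others may be shed in the pipette, and all are scored as dead. If 95% survive and 80% of those reach the dish, the result is 76% despite adequate medium.

Finally, a 100-cell spheroid is only about 70 to 90 µm across, so confocal counting is feasible with a nuclear stain. Division could mask some death, but that is inherent in net survival.

A low ratio could therefore reflect poor medium, copper exposure or incomplete recovery, and it cannot support the decision as planned. The wells should be cast on an inert mold, and all live cells, loose or aggregated, should be counted in the well before any transfer. The 80% threshold should be applied to that count divided by the live cells dispensed.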